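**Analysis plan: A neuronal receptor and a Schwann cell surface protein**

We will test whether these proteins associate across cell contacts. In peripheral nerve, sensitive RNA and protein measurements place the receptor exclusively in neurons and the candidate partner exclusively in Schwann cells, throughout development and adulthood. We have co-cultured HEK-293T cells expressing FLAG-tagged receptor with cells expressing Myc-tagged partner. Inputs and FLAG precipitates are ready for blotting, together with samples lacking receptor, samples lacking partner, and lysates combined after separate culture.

**Design.** Placing one protein in each population can miss a complex if the bait must have the partner in its own membrane to capture a neighbour's copy. That concern is strongest when the bait's natural cell expresses both, even weakly. It calls for an additional mix of bait-plus-partner cells with neighbours carrying a distinguishable partner. Here the proteins never share a cell in the nerve, so the existing co-culture already matches the arrangement of interest. We will analyse it without that addition.

**Measurement.** We will confirm comparable expression in the inputs and quantify unsaturated bands. For each independent co-culture, we will divide the background-subtracted Myc signal in the precipitate by the recovered FLAG signal.

**Decision.** We will call association between cells supported if this ratio consistently exceeds those of the no-partner and combined-lysate samples, and the no-receptor precipitate is clean. Otherwise, we will state that it was not detected in this system. A positive result will not be described as proof of direct binding or of a function in nerve.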